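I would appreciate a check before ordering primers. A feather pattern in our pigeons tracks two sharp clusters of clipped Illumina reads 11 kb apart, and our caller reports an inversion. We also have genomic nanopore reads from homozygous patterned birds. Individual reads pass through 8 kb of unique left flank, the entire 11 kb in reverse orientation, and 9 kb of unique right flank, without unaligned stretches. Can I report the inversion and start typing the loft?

Your nanopore reads cover the entire segment and both unique flanks on single molecules, which settles the structure. Go ahead and report the inversion.

Clipped clusters can mislead when short reads from DNA missing in the reference are parked on a similar repeat somewhere intact. Your long reads are securely placed, contain no extra sequence, and change orientation at the two sites, so that explanation does not apply.

Take the junction coordinates from the split Illumina reads, noting any microhomology that makes the exact base ambiguous. Design one primer in the left flank, pointing inward. Pair it with one internal primer that faces it in the reference arrangement and another that faces it only after inversion. Keep both products short but easily separated on a gel. Check the assay on a known bird of each genotype, expecting two bands from heterozygotes, and then type the loft and test the association with plumage.

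Describe the inversion as associated with the pattern until functional work shows that it is the cause.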